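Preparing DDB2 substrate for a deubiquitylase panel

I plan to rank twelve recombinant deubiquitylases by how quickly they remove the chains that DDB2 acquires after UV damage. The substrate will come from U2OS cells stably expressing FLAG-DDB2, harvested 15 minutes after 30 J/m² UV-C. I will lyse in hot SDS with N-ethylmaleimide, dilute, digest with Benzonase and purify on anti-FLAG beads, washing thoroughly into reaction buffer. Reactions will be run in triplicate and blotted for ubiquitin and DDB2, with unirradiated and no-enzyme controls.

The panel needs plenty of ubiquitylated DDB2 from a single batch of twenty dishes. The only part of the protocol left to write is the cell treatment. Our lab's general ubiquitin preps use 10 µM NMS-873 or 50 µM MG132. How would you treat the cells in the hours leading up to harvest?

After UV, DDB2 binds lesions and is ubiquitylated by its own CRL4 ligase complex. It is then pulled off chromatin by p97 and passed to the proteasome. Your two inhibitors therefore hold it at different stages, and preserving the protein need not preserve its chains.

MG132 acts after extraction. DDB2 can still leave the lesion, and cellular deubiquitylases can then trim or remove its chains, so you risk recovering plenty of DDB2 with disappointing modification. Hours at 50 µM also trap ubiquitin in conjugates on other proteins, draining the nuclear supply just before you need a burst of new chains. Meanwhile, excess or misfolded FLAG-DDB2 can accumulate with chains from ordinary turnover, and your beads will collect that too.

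NMS-873 blocks extraction, but does it spare the ubiquitin supply? Many ubiquitylated proteins need p97 before their chains can be recycled, so inhibiting it also ties up ubiquitin in existing conjugates. That suits a general ubiquitin prep. Your chains, however, do not exist until irradiation and must be built within 15 minutes from whatever is still free. Either pretreatment therefore risks lowering your yield, even if more DDB2 stays on chromatin. Meanwhile, the early harvest already limits degradation, and hot SDS with N-ethylmaleimide protects the chains during lysis.

I would leave the cells in normal medium with neither inhibitor, irradiate, and lyse at 15 minutes. Results with these drugs differ between labs, so check the risk in your cells before using the twenty dishes. Compare vehicle with each pretreatment on spare dishes, with and without UV, and measure the ubiquitin signal relative to recovered DDB2. Keep the batch free of inhibitors unless one clearly beats vehicle on the UV-dependent signal.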